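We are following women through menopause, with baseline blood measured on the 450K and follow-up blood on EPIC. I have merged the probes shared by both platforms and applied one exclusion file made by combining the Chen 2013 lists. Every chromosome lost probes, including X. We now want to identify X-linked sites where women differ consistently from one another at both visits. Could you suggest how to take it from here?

A ranking made now could present genotype differences as stable methylation differences, because a variant under a probe persists across visits and platforms. Your X losses offer no reassurance. They all came from Chen's cross-reactive list, since the polymorphic list has nothing on either sex chromosome.

1. Split the exclusion file back into its sources. Intersect each with your shared probes and count unique entries by chromosome. This matters most, because merging hid the zero.

2. Select a recent variant annotation and confirm by the same count that it covers X. Prefer one that considers the extension site and the probe's final five bases.

3. Exclude probes with variants above 1% minor allele frequency. A full 450K would lose approximately 150–180 on X. Count afresh for your shared set, without extrapolating from total losses.

4. Keep the cross-reactive filter as its own step. If your participants' ancestry is poorly represented in variant references, also inspect fluorescence intensities for genetic artifacts.

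5. Record versions, thresholds and removals per chromosome, and then rank the sites.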